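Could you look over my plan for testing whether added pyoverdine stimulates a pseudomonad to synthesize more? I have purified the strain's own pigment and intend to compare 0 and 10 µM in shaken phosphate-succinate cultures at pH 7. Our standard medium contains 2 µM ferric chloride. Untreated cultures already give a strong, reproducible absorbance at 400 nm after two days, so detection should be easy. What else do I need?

The most important change is your iron source. That strong untreated signal suggests iron limitation. Because added pyoverdine delivers iron, your treated cultures could make less than the controls even if the pigment is an inducer.

Fresh ferrous sulfate at 2 µM can instead leave synthesis negligible for the whole two days. You need not add a synthetic chelator, despite the oxidation of Fe(II) in air.

Begin with acid-washed flasks and iron-free, phosphate-buffered medium containing 4 g/L succinic acid at pH 7. Set up replicates with 0, 1, 3 and 10 µM pyoverdine. The pigment must precede the iron so that binding can occur before precipitation.

Only then make the 1 mM stock, using 27.8 mg FeSO₄·7H₂O per 100 mL. Filter it at 0.2 µm and add 2 mL per liter straight away. Prepare a matching ferric chloride series, which will show whether the salt reverses your answer. Also include undosed flasks with just 1 µM ferrous sulfate.

Use a small inoculum and shake at room temperature for two days. Remove the cells, read with a 1 cm path and calculate:

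Net synthesis (µM) = A400/0.019 − added pyoverdine (µM).

Look first at the undosed 2 µM ferrous cultures. They should have grown while making almost nothing. This baseline rests on one strain and medium, so if yours produces pigment, titrate to the lowest iron level that represses it. Repression does not tell you that the iron stayed ferrous.

Next, examine the 1 µM dose, which can bind only half the iron. If it induces while 1 µM iron alone represses, simple sequestration is an unlikely explanation.

If you can, add an iron-delivery control, using a foreign pyoverdine that you have shown supports a mutant lacking the native pyoverdine receptor. An unusable one would induce by starving the cells. Much greater synthesis with the native pigment would support receptor-mediated feedback, though it would fall short of proof.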